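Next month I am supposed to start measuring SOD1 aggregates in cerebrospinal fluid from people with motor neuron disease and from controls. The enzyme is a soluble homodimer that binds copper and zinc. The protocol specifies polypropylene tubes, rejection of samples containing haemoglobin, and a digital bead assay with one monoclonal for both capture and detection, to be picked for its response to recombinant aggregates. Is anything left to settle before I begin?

Blood from the puncture could bring in red-cell SOD1, but the haemoglobin screen already addresses that.

I keep returning to the assumption that only an aggregate can hold two copies of the same antibody. Proteins made of matching subunits can break that assumption without misfolding at all, so the readout may follow the ordinary protein's abundance.

If both epitopes on a SOD1 dimer are reachable, controls could read high and conceal any disease-related excess. I might then report a false negative. For SOD1 this is only a suspicion, but plasma p53 shows the pattern: using DO-1 twice gives high controls, probably owing to native oligomers. Switching the detector to PAb240, which requires unfolding, greatly improves patient separation, even though recombinant aggregates favour the original pair.

So the antibody choice remains open, and real specimens must decide it. I will capture through a SOD1 epitope available in every conformation and compare two detectors, the capture antibody itself and one against a site exposed only by unfolding. Both will be run on fluid from at least ten patients and ten controls collected in the same way. I will start the full series only with a pair that separates them and brings controls down towards the blank, however modest its recombinant signal.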